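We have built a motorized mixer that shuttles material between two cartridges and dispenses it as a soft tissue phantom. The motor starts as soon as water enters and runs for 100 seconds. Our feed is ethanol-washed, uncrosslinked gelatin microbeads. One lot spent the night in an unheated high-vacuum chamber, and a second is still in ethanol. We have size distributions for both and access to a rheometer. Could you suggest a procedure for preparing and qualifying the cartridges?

The most important choice is how you dry the beads. Your motor can only join beads whose surfaces have taken up water. High vacuum slows that uptake even without heat, so much of a short program may pass before bonding is possible.

1. Drain the second lot and spread it thinly in a ventilated space. Leave it for 24 hours at atmospheric pressure, 25 °C and roughly 25% relative humidity.
2. Weigh it until successive readings agree, then seal it. Do not finish it in the chamber.
3. Put 20 µL of water on a sample of each lot. Look for absorption in about one second. A drop that lingers for several seconds signals slow wetting, however steady the mass.
4. Load 400 mg of powder against 1.6 mL of water and expel the air. Run 100 back-and-forth cycles at one per second and 25 °C. For the vacuum-dried lot, program a 60-minute delay between adding water and starting the motor.
5. Transfer the product straight to parallel plates and record its storage modulus at 25 °C, 1 Hz and 0.5% strain. For beads near 13 µm, expect something on the order of 100 Pa.
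6. If either lot wets slowly or gels weakly, run three cartridges immediately and three after the delay. If waiting restores stiffness, hydration was the limit, and that lot should keep the delay.

Match cycle count, bead size and trapped air throughout. Doubling the cycles can stiffen the gel dozens of times over, an air volume equal to the water can stiffen it about tenfold, and coarser beads can make it several times softer.

The evidence covers only one porcine type A gelatin, so confirm the behavior in your machine. If you later want freeze-drying, moderate vacuum or desiccant packs, qualify each with steps 3 and 6.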